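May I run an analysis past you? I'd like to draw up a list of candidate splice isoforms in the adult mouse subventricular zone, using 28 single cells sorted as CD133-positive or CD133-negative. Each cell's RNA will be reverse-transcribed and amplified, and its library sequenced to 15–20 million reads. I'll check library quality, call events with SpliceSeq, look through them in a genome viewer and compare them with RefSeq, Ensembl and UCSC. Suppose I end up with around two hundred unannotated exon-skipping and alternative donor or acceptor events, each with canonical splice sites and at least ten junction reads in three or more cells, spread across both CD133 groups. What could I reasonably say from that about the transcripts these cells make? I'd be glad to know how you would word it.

I'll trace a junction from the cell to your list. Only part of each cell's RNA is captured, so real isoforms will often be missed. That shortens the list and makes absence from a cell uninformative, but it doesn't invent junctions.

Next come reverse transcription and amplification, where template switching or PCR chimeras could join sequences that were never spliced together. Ten reads offer limited protection, since all could descend from one molecule. However, such joins generally form at short repeats or arbitrary positions, with no particular preference for splice sites. To spoil your list, they would have to land on canonical sites and recur at the same bases in three separately processed cells, for a large share of two hundred events. A repeat could make an occasional artefact recur, but I find that implausible for most, especially skips joining known exon boundaries. In the viewer, I would look hardest at new donors or acceptors flanked by direct repeats, and at reads with short or ambiguous anchors.

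Finally, I ask what the surviving read represents. It shows one local splice, leaving the rest of the transcript unknown. Some events will be low-level spliceosome errors or RNAs destined for decay. Those are still made by the cells, so they belong on a candidate list, although their function remains open.

I think the result supports the list you want, and most junctions are likely to be real. I would write: "In 28 single cells from the adult mouse subventricular zone, we identified approximately 200 candidate exon-skipping and alternative donor or acceptor events absent from RefSeq, Ensembl and UCSC. Each had canonical splice sites and at least ten junction reads in three or more cells. Events occurred in both CD133-positive and CD133-negative cells, suggesting that these cells produce splice variants not represented in those annotations." Give the annotation versions, and confirm any event you pursue by RT-PCR and sequencing from independent tissue.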